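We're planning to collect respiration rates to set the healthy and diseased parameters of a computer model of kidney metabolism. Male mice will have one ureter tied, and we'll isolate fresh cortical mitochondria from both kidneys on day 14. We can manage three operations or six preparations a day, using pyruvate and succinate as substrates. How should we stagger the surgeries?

Before booking anything, look at where your healthy values come from: apparently the same subjects as the diseased ones. A baseline that changes during an experiment passes its error to everything scaled by it. Calcium imagers run into this when their dye's reference signal fades at a different pace from its partner, warping the apparent size of a response.

Your drifting signal is the unligated kidney. Evidence is limited, but by day 14 it can lose roughly half its ADP-stimulated succinate respiration while looking normal on pyruvate. You would build that defect into the healthy model and underestimate the disease.

Both kidneys can be impaired, so the schedule needs sham-operated mice throughout. Do two ligations and one sham operation each surgery day, and harvest that set together 14 days later. With one sham kidney, that makes five preparations. Assay them at equal protein concentration on pyruvate plus malate and on succinate plus rotenone, and take the healthy parameters from the shams.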